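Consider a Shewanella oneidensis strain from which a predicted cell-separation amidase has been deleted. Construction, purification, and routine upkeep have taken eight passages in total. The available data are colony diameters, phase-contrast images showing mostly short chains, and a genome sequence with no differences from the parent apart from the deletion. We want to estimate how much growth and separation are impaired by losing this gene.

Let D(n) be the defect in one trait at passage n. For growth, it could be one minus the ratio of mutant to parent colony diameter at a fixed time. We want D(0), but have measured D(8).

Every passage lets cells adjust to the missing enzyme. Calling the accumulated recovery R(n), we have

D(n) = D(0) − R(n).

The usual reading sets R to zero because sequencing found no suppressor. However, an amidase mutant can recover substantially in about five passages with no detectable genetic change. The evidence is qualitative and from one species, so R cannot be looked up, and no value of n is known to be safe. The procedure follows from this.

First, and most importantly, make n small. Rebuild the mutant if no early stock survives, count construction passages, and freeze several independent isolates on sight. Include small or sticky colonies, since discarding them biases D downward. Record growth, texture, and morphology immediately on plates, as a large defect may prevent growth in broth.

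Second, measure recovery through the difference

D(early) − D(late) = R(late) − R(early).

Passage isolates and parent at least five times or as often as the working strain, whichever is greater, which here means eight. Freeze intermediates and assay the stages together. Keep regrowth minimal, because it can add to R.

Third, use observations sensitive to the change. Short chains can occur at every stage, so collect the entire length distribution, including clumps, and examine its upper tail. Use lightly handled samples under a light microscope, since clumped chains may be absent from electron micrographs. Each trait has its own R and needs its own comparison.

Fourth, sequence both stages for secondary mutations and complement to confirm the gene's role. Neither operation measures R.

If the defect declines, report both values with their passage numbers, taking D(early) as the best estimate of D(0). If independent isolates show no decline, later cultures will serve for that trait. Recovery inside the founding colony escapes this subtraction, but inducible depletion could probe it. With D(8) alone, we can describe only a passaged strain without detected secondary mutations, whose initial defect may have been larger, and we cannot conclude that the enzyme is minor or redundant.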